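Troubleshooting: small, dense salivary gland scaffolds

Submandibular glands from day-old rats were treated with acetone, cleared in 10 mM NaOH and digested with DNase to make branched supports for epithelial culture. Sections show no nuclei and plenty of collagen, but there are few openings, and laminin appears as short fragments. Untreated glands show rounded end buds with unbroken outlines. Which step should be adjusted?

The telling detail is the animals' age. Newborn matrix is probably too weak to stand once its cells are gone, so even brief, dilute alkali can leave it collapsed. Stabilize it before extraction.

Start again with fresh glands. Before any acetone, detergent or hypotonic rinse, incubate them for 5 minutes at room temperature in freshly made 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, without Tris or EDTA. This carbodiimide links matrix carboxyl groups to amines and is thought to stay outside intact cells. Aldehydes would fix the cell contents too.

Continue with acetone for 2 hours, changed halfway, 10 mM NaOH just until transparent, and about 500 U of DNase I for 2 hours at 37°C. Agitate throughout and rinse with ultrapure water after each treatment. Wash for three days in PBS with penicillin and streptomycin.

The evidence is qualitative and comes from mouse pancreas, so compare native glands with scaffolds made with and without EDC. Choose the mildest exposure that leaves open spaces and continuous laminin without residual nuclei, cytoplasm or E-cadherin.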